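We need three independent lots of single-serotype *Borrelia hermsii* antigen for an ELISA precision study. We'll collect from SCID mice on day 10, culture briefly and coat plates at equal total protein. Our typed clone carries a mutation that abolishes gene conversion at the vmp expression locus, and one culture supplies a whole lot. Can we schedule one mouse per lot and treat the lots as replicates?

Uneven yield between mice is the obvious concern, but coating at equal protein takes care of it.

The subtler question is whether a clone keeps its identity over many generations. Where cells can change spontaneously, lifting selection doesn't stop variants from appearing. Ordinary *B. hermsii* is therefore liable to be a serotype mixture after ten days in SCID mice, and supposed replicates could contain different antigens.

That requires working gene conversion at the expression locus, which your clone lacks. It cannot generate those variants, so an earlier harvest would gain you nothing. Book one mouse per lot, keep the day-10 collection and your usual lot checks, and analyse the three preparations as independent replicates.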